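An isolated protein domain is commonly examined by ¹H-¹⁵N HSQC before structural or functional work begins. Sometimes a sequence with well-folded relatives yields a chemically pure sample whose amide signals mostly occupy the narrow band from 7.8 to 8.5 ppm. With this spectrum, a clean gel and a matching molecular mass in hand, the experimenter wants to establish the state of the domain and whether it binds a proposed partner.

Such spectra arise in at least two ways. In a disordered chain, the amides experience similar averaged environments. In an aggregate of folded molecules, lines from rigid residues broaden roughly in proportion to particle mass until they vanish, leaving flexible segments and any unfolded minority. Reading the spectrum at face value confuses these states, and denaturing purity checks normally cannot separate them.

Begin by counting backbone peaks. The expected number is the chain length minus the prolines minus one. A substantial shortfall points toward broadening, although overlap also reduces the tally.

The decisive step is to record under conditions that discourage association. Dilute a portion to about 20 μM. Because signal-to-noise is proportional to concentration times the square root of the scan number, collect for much longer and examine contours near the noise. Next, titrate in CHAPS, a mild zwitterionic detergent, to about 10 mM without changing pH or temperature. Do not stop before trying dilution and detergent in combination. Tally dispersed and total peaks at every point, and select the gentlest condition that gives nearly the full number.

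The emergence of many dispersed peaks indicates a probable fold, and the preparation should be kept, though native disulfide pairing remains unproven. Lingering intense central signals may reflect remaining aggregates. If an almost complete set of sharp peaks stays bunched throughout, disorder is likelier, and scrambled disulfides, absent cofactors and construct boundaries deserve attention.

Detergent may interfere with recognition, so a negative binding result in CHAPS is inconclusive. Label the partner with ¹⁵N instead, omit detergent, and add unlabeled domain in slight excess. Measure intensities along with shifts, since attachment to an aggregate can extinguish signals. To address nonspecific sticking, include a nonbinding domain and compare affinities of constructs containing and lacking the domain under study.

Support for this procedure is narrow, and the problem's frequency is unknown. Treat the concentrations as adjustable, and check particle size by size-exclusion chromatography or light scattering.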